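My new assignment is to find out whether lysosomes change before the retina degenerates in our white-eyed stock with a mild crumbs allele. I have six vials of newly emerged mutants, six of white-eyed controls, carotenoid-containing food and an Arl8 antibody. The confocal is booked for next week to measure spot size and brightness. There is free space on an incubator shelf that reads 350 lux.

That shelf seems kind to unpigmented eyes, but this phenotype needs light, so I could get a false negative. I will give both genotypes five days at 25°C with 12 hours at 2,100–2,500 lux, measured at the vials, and 12 hours of darkness. With those nights, this mutant stays intact for ten days. These settings come from one laboratory and the minimum brightness is unknown, so I will first confirm Arl8 rows in controls and intact mutant rhabdomeres with phalloidin. Other mutants would need their own pilot, since some degenerate at lower intensities despite dark nights.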